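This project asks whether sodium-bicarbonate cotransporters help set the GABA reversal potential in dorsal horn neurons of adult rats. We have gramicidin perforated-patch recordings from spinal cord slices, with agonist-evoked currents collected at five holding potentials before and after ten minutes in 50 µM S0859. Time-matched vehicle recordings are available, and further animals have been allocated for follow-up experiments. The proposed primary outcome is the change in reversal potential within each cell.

Conductance will be analysed before reversal potential. At 50 µM, S0859 can eliminate postsynaptic GABA-A responses within minutes, and a nearly flat current-voltage line has no reliable zero crossing. Evidence for this action is sparse and comes from culture, so its strength in spinal slices must be measured.

We will fit leak-subtracted currents to I = g(V − E_GABA). Altered anion gradients should mainly shift E_GABA, whereas receptor inhibition lowers g. Responses indistinguishable from noise will receive no reversal estimate.

Follow-up whole-cell recordings will use tetrodotoxin, defined chloride and strongly buffered pH. We will apply focal 30 µM isoguvacine at each voltage before, during and after the same treatment, then compare 1 − g_drug/g_baseline with vehicle rundown. If conductance falls, we will repeat the perforated-patch protocol with gabazine titrated to match, testing whether block alone produces an apparent shift.

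Transporter involvement will be claimed only if knockdown reproduces the shift while preserving GABA-A conductance. Resting pH and chloride will be measured after knockdown. Until then, any shift will be reported as an S0859 effect with receptor and transporter contributions unresolved.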